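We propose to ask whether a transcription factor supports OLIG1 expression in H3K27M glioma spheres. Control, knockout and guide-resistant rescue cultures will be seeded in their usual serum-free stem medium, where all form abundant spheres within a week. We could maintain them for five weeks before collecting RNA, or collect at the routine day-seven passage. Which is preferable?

Off-target editing is the familiar objection, and your rescue arm addresses it.

I did pause over the early harvest, since sampling ahead of a slow response understates it. Fly brains stimulated with potassium, for instance, look barely activated if collected on the schedule for faster stimuli. Glioma cultures in serum have such a lag: controls flatten like knockouts and may need four to five weeks to show new spheres, which must be analysed apart from adherent cells.

That wait is for rare survivors to recover from serum. Your cultures receive none, and the spheres you want are present in every arm within a week. Take the second option, collecting on day seven in three independent experiments.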